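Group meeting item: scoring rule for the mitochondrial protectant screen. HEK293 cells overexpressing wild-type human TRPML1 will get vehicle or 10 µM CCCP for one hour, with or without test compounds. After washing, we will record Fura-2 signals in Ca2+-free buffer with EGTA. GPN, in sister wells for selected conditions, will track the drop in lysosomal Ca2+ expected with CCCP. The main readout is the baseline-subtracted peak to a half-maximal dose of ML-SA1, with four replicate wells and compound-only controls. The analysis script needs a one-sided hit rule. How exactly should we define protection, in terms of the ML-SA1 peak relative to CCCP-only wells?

The tempting rule is that CCCP depletes lysosomal calcium, the ML-SA1 peak falls, and a protectant raises it again. That works only if the peak mainly reports store content. At a half-maximal agonist dose, it also depends strongly on channel sensitivity and on how quickly released calcium is cleared.

CCCP can alter both. Mitochondrial stress generates oxidants, which can activate TRPML1 and may enhance its response to a submaximal agonist. Depolarized mitochondria also take up less calcium, and reduced ATP can slow the pumps, so a given release may produce a larger Fura-2 signal. Washing need not reverse these changes promptly. Treated cells could thus show a bigger peak despite a smaller store, in which case a rule selecting increases would reject real protectants and reward compounds that worsen stress.

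The other controls do not settle the direction. EGTA removes influx through surface TRPML1, but leaves sensitization and clearance untouched. Compound-only wells reveal direct effects on the channel or dye, and four replicates improve precision. GPN bypasses TRPML1, so a lower GPN response is entirely compatible with a higher ML-SA1 response.

An increased peak after CCCP seems somewhat more likely with an overexpressed channel and this dose, but depletion could dominate, so the sign needs one vehicle versus CCCP pilot under the exact protocol before the script is locked.

Define protection as movement from the CCCP-only peak toward the vehicle peak. The score is (CCCP peak minus compound-plus-CCCP peak) divided by (CCCP peak minus vehicle peak), with a hit being significantly above zero and past a preset threshold such as 0.5, provided the compound alone leaves the peak near vehicle. If the pilot confirms the expected enhancement, the one-sided rule is a peak lower than in CCCP-only wells. It reverses only if CCCP reproducibly lowers the peak.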